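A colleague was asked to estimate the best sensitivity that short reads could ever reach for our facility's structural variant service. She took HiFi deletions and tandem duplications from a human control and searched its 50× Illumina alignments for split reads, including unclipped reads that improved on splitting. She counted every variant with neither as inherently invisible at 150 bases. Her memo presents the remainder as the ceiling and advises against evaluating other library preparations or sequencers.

The ceiling does not follow, because it combines limits of read length with failures of this sequencing run. Only a small minority of unsupported duplications usually have indistinct junctions. Identity matters more for deletions, but something like two fifths of the unsupported ones may still be distinguishable.

She should first assemble clean, haplotype-specific alleles for isolated variants, with 2 kb flanks and at least three closely matching spanning reads. Any residual consensus error could imitate a novel but badly sequenced junction.

Each allele then needs two numbers. One is the share of 150-base breakpoint windows that score higher against the reference edited to contain only the variant than against the unedited reference. The other is the count of real reads crossing the assembled breakpoint perfectly, judged against supported variants. Ordinary depth cannot replace it.

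Tabulating deletions and duplications separately, she can call shares below 0.3 poorly informative. Shares of 0.5 or more with under five perfect reads are potentially recoverable, which she can check with reads simulated from an accurate assembly. These counts identify no mechanism, so whether another preparation helps needs a pilot.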